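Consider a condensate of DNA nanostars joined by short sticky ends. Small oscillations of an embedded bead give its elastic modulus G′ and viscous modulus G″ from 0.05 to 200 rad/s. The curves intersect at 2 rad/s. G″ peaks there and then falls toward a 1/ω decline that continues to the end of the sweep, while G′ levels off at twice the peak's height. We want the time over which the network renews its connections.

The standard estimate inverts the crossover frequency, and its weakness is that it assumes one dominant relaxation. To see why, let stress after a small step in strain decay as (η/τ)exp(−t/τ) per unit strain, where η is viscosity and τ is relaxation time. Summing these responses over a sinusoidal strain history gives:

G′ = ητω²/[1 + (ωτ)²]

G″ = ηω/[1 + (ωτ)²]

Dividing yields G′/G″ = ωτ, so equality occurs at ω = 1/τ.

A second, faster process adds a term to each modulus and spoils this cancellation. If its viscosity is above roughly a quarter of the slow process's, the crossing follows the fast time, and a two-component fit is needed.

The single-process equations make their own predictions, however. G″ must peak at the crossing with height η/(2τ) and eventually decline as 1/ω, while G′ approaches η/τ. The nanostars show exactly this shape. A substantial fast contribution would have produced a shoulder, another peak or an upturn in G″.

The standard estimate therefore applies, and τ = 1/(2 rad/s) = 0.5 s.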